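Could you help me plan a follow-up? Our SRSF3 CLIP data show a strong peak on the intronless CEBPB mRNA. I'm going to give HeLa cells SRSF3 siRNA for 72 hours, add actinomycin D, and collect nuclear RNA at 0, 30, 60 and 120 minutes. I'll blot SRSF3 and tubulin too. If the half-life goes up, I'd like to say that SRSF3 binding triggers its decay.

Run the chase, but add RBM7, ZCCHC8 and MTR4 to your time-zero blot. SRSF3 siRNA lowers this trio, the exosome adaptor NEXT, in HeLa, so CEBPB could be stabilized by missing machinery despite your CLIP peak. If their bands weaken, write up both direct targeting and NEXT loss as possible causes. I'd then try mutating the bound sites and following nuclear and cytoplasmic decay in undepleted cells, though that approach is not guaranteed to separate them. Make your claim once a test with normal NEXT backs it.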